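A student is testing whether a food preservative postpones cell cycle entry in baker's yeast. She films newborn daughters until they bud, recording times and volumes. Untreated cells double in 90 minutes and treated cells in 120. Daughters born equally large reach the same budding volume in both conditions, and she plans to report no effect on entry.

**Does equal budding volume establish normal timing?**

No. Log volume gain equals growth rate times G1 duration. Treated daughters grow three-quarters as fast, so they waited a third longer.

**Wouldn't slower growth itself explain that wait?**

Probably not. At doubling times of 86–124 minutes, equally sized newborns wait about equally long. That rests on nutritional slowing, so she should verify it with untreated cells on slower carbon sources.

**What should she report?**

She should bin daughters by birth volume, subtract untreated from treated median G1 minutes in each bin, and average the differences.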